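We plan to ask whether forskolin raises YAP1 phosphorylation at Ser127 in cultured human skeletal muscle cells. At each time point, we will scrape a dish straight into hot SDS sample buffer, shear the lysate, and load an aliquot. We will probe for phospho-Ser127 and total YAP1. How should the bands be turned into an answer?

Begin with what reaches the gel. Each band is proportional to the amount in the cells multiplied by the share recovered. The measured phospho-to-total ratio is therefore proportional to the true ratio multiplied by p/t, where p and t are the recoveries of phosphorylated and total YAP1.

Those recoveries matter when a sample is divided. RIPA washes YAP1 from the chromatin pellets of human muscle cells, which is why intact cells receive 1 mM DSP crosslinker ahead of harsh washes. Ordinary fractionation keeps nuclear YAP1 in several cell types, though not equally in every lab, so it is checked by immunofluorescence, and DSP is tried if visibly nuclear YAP1 appears soluble.

Here, the whole cell goes into sample buffer, and no fraction is thrown away. YAP1 that leaves the DNA is still in the tube. Both p and t are close to one, so their quotient is too, and crosslinking has nothing to restore.

Lyse as planned without DSP. Using unsaturated bands, divide phospho-Ser127 by total YAP1 and express each ratio relative to the vehicle control.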